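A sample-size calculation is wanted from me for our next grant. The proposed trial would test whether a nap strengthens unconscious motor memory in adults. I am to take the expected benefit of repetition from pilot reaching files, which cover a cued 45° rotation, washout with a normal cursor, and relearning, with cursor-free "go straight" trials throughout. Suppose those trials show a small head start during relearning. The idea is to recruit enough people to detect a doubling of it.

Interleaved probes can gain early on a second exposure while the final aftereffect goes down. The gain rests on marginal effects noticed after the fact, and I shouldn't treat ours as implicit savings. If I did, I could size an entire trial around the wrong quantity.

I'll first see what the files can tell me. Hand angles that remain above baseline late in washout, or rebound after breaks, indicate leftover adaptation, which can pass for savings. Single early probes near the rotation-trial angle suggest that someone failed to drop their aim. Finding none wouldn't establish that the gain is implicit, so the calculation needs a better outcome regardless.

That means a new pilot without switching. With four targets per cycle, I'll collect 10 no-feedback and 10 normal baseline cycles. Next come 100 cycles with the cursor clamped 15° off target and instructions to ignore it and reach straight, followed by 10 no-feedback cycles. Washout will last 60 cycles, with the clamp reversed until median direction stays within 5° of the target for six cycles, then at least 30 normal cycles. I'll repeat the clamp and aftereffect blocks with matched pauses.

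I'll extract cycles 3–7, the last ten clamp cycles and the first aftereffect cycle. Adult aftereffects are roughly 3–5° smaller after feedback washout, so the grant can't presume there is a benefit to double. It should also call its outcome recalibration, since a clamp could miss other implicit savings.

The biggest budget change is the control. Normal feedback suppresses subsequent adaptation even in newcomers. Both the nap and waking conditions therefore need first-exposure participants with matched normal practice, or I can't tie a nap effect to earlier learning.

I'll request the clamp pilot now and use its variance in cycles 3–7 to size four groups for the smallest nap-by-prior-exposure interaction we would care about.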